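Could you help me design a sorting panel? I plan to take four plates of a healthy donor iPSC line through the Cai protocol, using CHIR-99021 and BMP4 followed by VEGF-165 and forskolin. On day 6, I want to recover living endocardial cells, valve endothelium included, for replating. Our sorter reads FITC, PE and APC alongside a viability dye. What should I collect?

Try LEPR+ CLDN5− cells within the live CD144+ gate. In human fetal heart, LEPR RNA marks endocardium, valves included, whereas NPR3 RNA misses valve endothelium. CD144 alone would retain your cells bearing the vascular marker CLDN5.

Stain with CD144-FITC (1:25), LEPR-PE (1:25) and CLDN5-APC (1:100), setting boundaries with fluorescence-minus-one controls. The fraction's identity still needs proving, so compare it with CLDN5+ cells and the total pool by qPCR. Call it endocardial-enriched only if ADGRG6, ART4 and TMEM108 are higher and PDGFB, A2M and PREX2 lower. Add the word "valve" once you confirm valve genes.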